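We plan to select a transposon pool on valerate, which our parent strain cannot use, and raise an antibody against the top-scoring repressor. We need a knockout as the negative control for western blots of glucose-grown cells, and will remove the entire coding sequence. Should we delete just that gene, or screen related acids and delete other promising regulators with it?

A leftover protein fragment can spoil such a control, but removing the whole coding sequence rules that out.

Your screen does measure success against a nongrowing crowd, which can make a weak performer look outstanding. If you wanted growth on valerate, the top deletion might fall short, and a modestly scoring second repressor would be worth deleting alongside it.

That may well be true of your strain, but it cannot affect this control. The cells will grow on glucose, and their only job is to lack one protein. They will lack it however badly they use valerate.

Delete just that gene, confirm the deletion by sequencing, and run equal amounts of mutant and parent lysate side by side.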